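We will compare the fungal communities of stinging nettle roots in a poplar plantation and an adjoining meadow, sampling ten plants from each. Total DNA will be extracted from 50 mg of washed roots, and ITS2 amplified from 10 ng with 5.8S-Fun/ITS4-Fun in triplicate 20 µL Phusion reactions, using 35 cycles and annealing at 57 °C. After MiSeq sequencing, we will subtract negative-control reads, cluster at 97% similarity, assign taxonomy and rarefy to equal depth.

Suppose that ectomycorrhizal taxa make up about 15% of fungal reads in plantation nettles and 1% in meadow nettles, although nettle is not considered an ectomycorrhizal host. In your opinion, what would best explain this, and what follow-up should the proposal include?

The best explanation is that poplar supports abundant ectomycorrhizal mycelium, which grows over, and perhaps into, neighbouring nettle roots. The meadow has few hosts to sustain it. Washing leaves adherent hyphae and spores, so these reads do not establish a functional symbiosis with nettle.

I considered whether abundant nettle DNA could distort the proportions. However, these primers strongly favour fungi, both groups have the same host background, and any plant reads would mainly cost sequencing depth. That offers no plausible route to a fifteenfold difference between sites, so the contrast stands.

The follow-up should establish where the fungi are and where they come from. The applicants should sequence poplar root tips and soil beside each nettle to see whether the same taxa occur, and compare washed with surface-sterilised nettle roots. Stained sections, ideally with taxon-specific FISH, would distinguish surface hyphae from endophytic growth or a true mantle and Hartig net. Isotope tracing of nutrient exchange is warranted only if internal colonisation is found.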